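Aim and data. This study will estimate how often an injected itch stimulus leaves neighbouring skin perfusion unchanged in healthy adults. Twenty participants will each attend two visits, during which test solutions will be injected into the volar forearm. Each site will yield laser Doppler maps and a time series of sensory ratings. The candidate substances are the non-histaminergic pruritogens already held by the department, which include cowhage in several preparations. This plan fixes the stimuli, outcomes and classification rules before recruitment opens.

Stimulus selection. Cowhage extract will not serve as a flare-negative stimulus. Although cowhage is almost flare-free on spicules, injection is expected to enlarge the response around tenfold, to well over 10 cm². The presumed cause is access to deeper mechano-insensitive C-fibres, which mediate the axon reflex. Pooling injections as "non-histaminergic" would consequently mix flaring and non-flaring conditions. Chloroquine is also excluded because its injection causes flare and pain with little itch.

The test agents will be β-alanine, 8.9 mg/mL (100 mM), and BAM8-22, 0.04 mg/mL (about 20 µM), in synthetic interstitial fluid at pH 7.4. Neither is expected to recruit many mechano-insensitive fibres. BAM8-22 is retained despite possible mast-cell histamine release, since erythema at this concentration should remain local. Preparation records will be checked to ensure that spicule-loading concentrations, respectively 10 and 100 times greater, were not used.

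Acquisition. Each agent, vehicle and a histamine control will be given intracutaneously in 50 µL at its own site, no less than 10 minutes apart. Maps covering about 4.5 × 4.8 cm will be taken from 30 cm at baseline, 1.5 minutes and 3.5 minutes. Participants will score itch and pain independently from 0 to 10 every 10 seconds over 6 minutes.

Outcome derivation. Vasodilated area will equal the count of pixels exceeding baseline noise multiplied by pixel area. The higher of the two post-injection values will represent the trial. The provisional cutoff for widespread flare is 1 cm². It will be checked against vehicle and histamine sites before being fixed, because purely local responses may marginally exceed it.

Classification. No trial will be labelled from its stimulus alone. Those showing spreading flare or peak itch below 1 will be reviewed individually. We will report, for each agent, the proportion of trials with itch and no widespread flare.

Validation and scope. Prior evidence is limited, so every combination of agent, dose and route will be piloted first. Conclusions will not extend to higher doses, other sites or diseased skin without revalidation.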